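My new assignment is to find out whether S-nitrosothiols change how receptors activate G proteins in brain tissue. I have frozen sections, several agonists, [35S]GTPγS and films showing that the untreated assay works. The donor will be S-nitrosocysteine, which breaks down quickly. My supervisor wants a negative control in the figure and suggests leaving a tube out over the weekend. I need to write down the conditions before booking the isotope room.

What would actually be in that tube? The donor would be gone, but its breakdown products would remain, and a flat absorbance reading would not tell me whether they are active. About two days of light and air can turn S-nitrosocysteine into something that shuts down nearly all receptor-stimulated binding in sections. Fresh donor is selective, raising muscarinic responses and lowering others. My supposed blank could have the largest effect in the figure.

So the weekend tube becomes an experimental group, and I need the following plan.

1. I will make the active donor at the last moment, mixing 100 µL each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten dark minutes, I will add 150 µL of 100 mM NaOH and check the concentration around 335 nm.
2. Sections will get 0.5–1 mM donor for an hour during GDP loading. I will keep light and dithiothreitol out and include 1 mM EDTA.
3. Because donor can lift the baseline, I need agonist-free sections in every group. My percentage is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
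4. The weekend solution goes beside untreated and pH-matched vehicle sections for several receptors. Adenosine A1 is especially useful because fresh donor hardly touches it. If A1 disappears with the rest, I will suspect general interference and reject this control.
5. I will add 1 mM reduced glutathione during labeling to see whether the fresh effect goes away.
6. I will also try fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. Reversible effects from the two S-nitrosothiols alone would point to S-nitrosylation, though I could not exclude S-thiolation.

I should tell my supervisor that the warning rests on limited, qualitative evidence, and that the responsible product is unknown. If step 4 shows our tube is inactive, we can use it.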